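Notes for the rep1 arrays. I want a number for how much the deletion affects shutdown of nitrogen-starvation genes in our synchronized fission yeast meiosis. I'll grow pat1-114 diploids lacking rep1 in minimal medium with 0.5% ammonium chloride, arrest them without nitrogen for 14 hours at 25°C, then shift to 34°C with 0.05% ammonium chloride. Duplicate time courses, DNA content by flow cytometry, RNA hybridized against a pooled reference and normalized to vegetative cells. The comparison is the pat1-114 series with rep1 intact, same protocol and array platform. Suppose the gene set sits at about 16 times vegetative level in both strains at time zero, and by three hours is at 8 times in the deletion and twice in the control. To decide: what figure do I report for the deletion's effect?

The obvious figure is fourfold. The control drops from 16 to 2, an eightfold shutdown, while the deletion drops from 16 to 8, only twofold. The starting levels match, so the ratio at three hours, 8 divided by 2, gives the same answer as the ratio of the declines.

Could the synchronization be responsible? Starvation, Pat1 inactivation, the shift to 34°C and the added ammonium can all move these genes. However, both strains carry pat1-114 and get the same arrest, heat and nitrogen, and both reach the same 16-fold induction before the shift. Those treatments shape the time course in both, leaving rep1 as the difference between them. The size of the effect might differ in a meiosis with normal Pat1, but that would matter only if I were claiming a number for that setting. My question is about our synchronized system, and this comparison measures it directly.

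The fourfold figure holds. I'll report that, three hours into pat1-synchronized meiosis, nitrogen-starvation transcripts are about fourfold higher in the rep1 deletion than in the control, a difference of 2 log2 units. Shutdown is weakened, with a twofold decline against the control's eightfold decline. I'll show the values from both duplicate time courses, with the flow cytometry profiles alongside.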